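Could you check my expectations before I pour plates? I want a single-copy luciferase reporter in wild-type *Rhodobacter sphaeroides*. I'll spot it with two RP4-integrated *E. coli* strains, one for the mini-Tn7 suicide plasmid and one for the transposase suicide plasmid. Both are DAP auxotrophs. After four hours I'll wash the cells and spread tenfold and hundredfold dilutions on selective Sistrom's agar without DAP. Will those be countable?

Most people would fear donor overgrowth, but your donors can't grow without DAP. I'd look harder at choosing dilutions before knowing the frequency in your organism. A routine procedure brings with it expectations formed in other species, and where the event is much rarer, sampling a fraction of the cells can miss it entirely.

For you, that event is Tn7 insertion after triparental mating, and in wild-type *R. sphaeroides* even the undiluted mixture may give no colonies. This rests on little evidence, so failure isn't certain, but I would expect bare dilution plates, and you might wrongly blame the reporter.

Change the mating as well as the plating. A conjugal helper strain recovers integrants even when both donors have RP4 already, an effect that remains unexplained. Use a DAP auxotroph carrying pEVS104. Wash all cultures, adjust them to OD600 3, and combine 1 mL recipient with 200 µL transposase donor and 400 µL each of transposon donor and helper. Spot on DAP agar at 30°C, trying overnight as well as four hours. Resuspend in 1 mL and plate the concentrated remainder along with your dilutions.

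Meanwhile, introduce a pBBR1 plasmid expressing tnsABCD into the recipient. Mating into that strain gives substantially better recovery, and you can remove the plasmid afterwards by unselected growth and patching for loss of its marker.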